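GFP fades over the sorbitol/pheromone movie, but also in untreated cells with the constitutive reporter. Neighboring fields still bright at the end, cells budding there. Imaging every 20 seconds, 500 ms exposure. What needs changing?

Cut the light dose. Fading confined to the imaged field points to photobleaching, and you may also be stressing the cells.

1. Image every 3 to 5 minutes for transcriptional reporters. For fast events such as Hog1 translocation, use 30 to 60 seconds early on, then slow down.
2. Try 100 to 200 ms at lower intensity, recovering signal with 2×2 binning.
3. Focus in brightfield or with hardware autofocus, minimize z-slices, and check that excitation shuts off between frames.

Test this on untreated constitutive cells for the full movie length. Aim for under 10% fading and budding that matches unexposed neighbors. If the signal is too dim, use low-fluorescence synthetic medium or a brighter tag such as mNeonGreen. Bleach correction won't undo phototoxicity, so repeat the key movies.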